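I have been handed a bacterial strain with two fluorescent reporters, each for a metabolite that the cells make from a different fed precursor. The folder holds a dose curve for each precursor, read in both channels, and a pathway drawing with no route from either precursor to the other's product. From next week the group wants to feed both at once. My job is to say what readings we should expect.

My first thought is to reuse the curves. But the drawing only tells me where carbon goes, and brightness also depends on uptake, enzyme regulation and physiology. A compound that is silent alone can still amplify the real precursor's signal. In *Corynebacterium glutamicum* ΔcatB, quinate cannot become muconate, yet just 0.1 mM boosts the muconate sensor's response to benzoate, unless qsuB is deleted. That rests on one pair in rich medium, so I must measure ours.

Above all, I need the mixture. I will run no addition, A, B and both, at unsaturated doses, tracking growth. For A's sensor, mean fluorescence per cell gives E = (F_AB − F_B)/(F_A − F_none), and I swap the letters for B's. Independence predicts 1.

If E departs from 1 beyond the scatter of biological replicates, I will titrate B downward and retest with only the affected reporter. Then I will delete any enzyme linking the pathways, repeat all four conditions and recalibrate both sensors. Any claim about production waits for HPLC.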